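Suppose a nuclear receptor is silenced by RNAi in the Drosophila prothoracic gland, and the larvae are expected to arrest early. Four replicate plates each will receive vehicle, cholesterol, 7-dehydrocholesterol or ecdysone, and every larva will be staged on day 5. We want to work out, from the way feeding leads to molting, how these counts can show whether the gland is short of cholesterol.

Counting any molt as rescue is customary, but sterols also bring most broadly weakened larvae to a small second instar. Assume, as is likely but unproven, that leftover enzyme activity converts added substrate into one molt's worth of hormone. Both poor supply and weak synthesis then predict second instars, so that count cannot separate them.

Ecdysone bypasses synthesis and efficiently yields third instars. Using third-instar fractions, subtract the baseline and scale to the hormone: (precursor − vehicle)/(ecdysone − vehicle). Values near one mean ecdysone-like rescue, with no validated cutoff. Suspect supply when cholesterol restores normal development.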